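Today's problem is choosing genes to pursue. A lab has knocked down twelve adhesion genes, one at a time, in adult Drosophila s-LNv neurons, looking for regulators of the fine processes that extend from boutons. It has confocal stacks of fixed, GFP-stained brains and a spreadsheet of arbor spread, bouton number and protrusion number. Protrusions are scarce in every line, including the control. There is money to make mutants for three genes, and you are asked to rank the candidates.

Recount the protrusions in freshly dissected, unfixed brains before you rank anything. In life, s-LNv boutons bear numerous thin filopodia. These disappear on fixation, probably because such narrow membrane structures are hard to stabilise, although the arbor still looks fine. A knockdown that abolishes filopodia can therefore resemble a control that lost them in the tube, and you would discard your best gene. Extra antibody cannot help, and you should not assume stronger fixative will.

First, give all lines the same reporter, copy number and temperature. A membrane label shows thin processes well, but it may influence remodelling, and so may temperature.

Second, run a pilot, repeatedly imaging fresh brains to find when beading, swelling or lasting count changes start. About 15 minutes from dissection is a starting guess for your deadline.

Third, interleave lines and controls within one narrow circadian window, using several days or incubators with offset light cycles.

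Fourth, dissect each brain individually in physiological saline, sparing the dorsal surface. Use no fixative, detergent or mountant. Stick it to poly-lysine-coated glass in saline, posterior surface facing the lens, with spacers under any coverslip.

Fifth, image native fluorescence at once with a high-aperture water objective, low power and fast stacks. Write down the delay.

Sixth, score branches, boutons and filopodia separately on coded images. Calculate filopodia per bouton and per terminal, with the brain as your replicate, and check that neither follows delay or brightness.

Now rank the genes by their difference from control, taking its uncertainty into account. The old stacks remain useful for gross spread and complexity. Confirm important shape changes with a cytosolic reporter, though it may miss the thinnest processes. Finally, remember that your ranking describes explanted brains, which may differ from those in intact flies.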